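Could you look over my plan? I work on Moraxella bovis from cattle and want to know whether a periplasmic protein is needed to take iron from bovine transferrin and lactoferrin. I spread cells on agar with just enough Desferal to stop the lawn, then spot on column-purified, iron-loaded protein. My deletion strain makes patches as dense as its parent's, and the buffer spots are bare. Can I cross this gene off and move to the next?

Using just enough chelator to clear the lawn is customary, but it can leave cells able to grow at the spot without their receptor. Transferrin probably sheds some iron that other transporters collect, even after purification, so an essential gene can look dispensable.

Keep your gene on the list for now. Plate the parent and a known receptor-null mutant for each protein across a Desferal series, initially 10–50 µg/ml. Retain only concentrations at which the null fails and the parent grows strongly. Establish that range separately for lactoferrin, which grips iron more tightly. This approach comes from M. catarrhalis, so your own plates must supply the cutoffs.

Next, test your deletion on both proteins at the bottom and top of each range, with the nulls alongside. Normal growth throughout would justify moving on. Failure throughout on one protein supports a requirement in that pathway. If it fails only at the top, or struggles on both proteins, suspect an indirect contribution, since strong chelation can make a helper look essential. Confirm with complementation and double mutants.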